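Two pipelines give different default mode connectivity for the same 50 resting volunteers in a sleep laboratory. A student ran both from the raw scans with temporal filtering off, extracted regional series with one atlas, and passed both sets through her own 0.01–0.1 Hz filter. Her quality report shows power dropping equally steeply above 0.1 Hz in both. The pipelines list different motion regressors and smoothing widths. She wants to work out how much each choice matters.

An observed gap equals the gap under matched filtering plus whatever unequal filtering adds. That second term matters when files prepared elsewhere are labelled "filtered" although the step never ran. Here she applied one filter herself and the spectra agree, so the term is zero.

She can therefore go straight to the documented differences. Let G be the mean within-subject pipeline difference in z = arctanh(r) across default mode edges. Match only the motion regressors and recompute it as G′. Their contribution is G − G′. Restore them, then repeat for smoothing.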